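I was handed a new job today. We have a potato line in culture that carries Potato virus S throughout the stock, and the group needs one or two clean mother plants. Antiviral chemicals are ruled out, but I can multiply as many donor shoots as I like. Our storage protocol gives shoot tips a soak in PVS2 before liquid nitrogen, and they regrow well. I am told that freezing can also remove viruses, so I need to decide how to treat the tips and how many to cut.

What matters is that this is virus S, which can persist very close to the meristem. A soak chosen for good regrowth probably protects those infected cells too. I might be tempted to shorten it, but that costs shoots without clearing the virus. Moderate overexposure also fails, as does a long soak without freezing. I need to lengthen the soak until only about 3–5% of frozen tips regrow. The combined stresses may kill the last infected cells, though that is unproven.

I will preculture 1 mm apical tips in 0.3 M sucrose for 24 hours, then 0.7 M for 16 hours. Regrowth can collapse within a quarter of an hour, so I will pilot 120, 135 and 150 minutes in PVS2 at 22°C. The tips then go on foil into liquid nitrogen for an hour. I will thaw them in 1.2 M sucrose prewarmed to 40°C, leave them for 20 minutes at room temperature, and hold them overnight on 0.6 M sucrose. They then move to recovery medium, with the first week in darkness.

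When choosing the time, I must count organized shoots, because many tips stay alive without ever making one.

For the main batch, my clean yield per tip, y, is the regrowth fraction times the clean fraction. A 95% chance of at least one clean plant takes ln(0.05)/ln(1−y) tips. Assuming one in 60 gives about 180, and I will cut more because that yield is a rough guess.

Many regenerants may still be infected, so I will test each by RT-qPCR after three months and retest the negatives after three months in the greenhouse. The evidence for both the time and the regrowth target is thin, and those tests will tell me whether they suit our line.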